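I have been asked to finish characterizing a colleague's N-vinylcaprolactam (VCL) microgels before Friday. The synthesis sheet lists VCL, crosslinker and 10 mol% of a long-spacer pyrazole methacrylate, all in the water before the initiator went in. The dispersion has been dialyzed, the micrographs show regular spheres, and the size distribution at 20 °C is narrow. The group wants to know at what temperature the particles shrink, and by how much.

The main job is to measure hydrodynamic size against temperature, so I will compare 20 and 50 °C and then fill in the usual ramp.

Is there any reason to doubt that these are VCL-rich particles? There would be with a short-spacer pyrazole methacrylamide. A fast-reacting monomer of that kind, with hydrophobic groups beside the backbone, can keep VCL out during batch synthesis. Near 15 mol% feed, it can leave tidy spheres with no thermal response. My sheet specifies a long-spacer methacrylate, however, and those follow their feed at 5–15 mol%. I have no reason to remake the batch or delay the comonomer addition, and I can expect ordinary collapse.

I will dilute the sample, equilibrate it at each temperature, and record size and polydispersity on heating and cooling. As always, I will watch for aggregation. The steepest part of the size decrease gives the transition temperature, and the cube of the cold-to-hot diameter ratio gives the volume swelling ratio. Those two numbers go in Friday's report.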